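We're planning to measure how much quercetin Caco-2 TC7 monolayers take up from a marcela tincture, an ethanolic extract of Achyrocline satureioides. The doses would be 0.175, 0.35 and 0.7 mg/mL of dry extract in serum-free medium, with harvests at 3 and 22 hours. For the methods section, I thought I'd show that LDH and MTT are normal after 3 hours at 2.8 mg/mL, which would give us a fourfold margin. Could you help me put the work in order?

Choose the doses before doing any uptake work, because a normal result at 2.8 mg/mL would give you no margin at all. With this extract and clone, a high dose reads like untreated medium at 3 hours, yet doses four to eight times lower cause leakage comparable to a mild detergent. By 22 hours, that leakage begins about fourfold lower again. Your proposed doses could therefore give you uptake figures from damaged cells. MTT stays high in leaking cultures at 3 hours, so let membrane integrity decide.

First, dilute the tincture in its own solvent to make a twofold series giving 0.044 to 2.8 mg/mL. Add equal volumes to phenol red-free medium so that all treatments contain the same ethanol.

Second, expose monolayers for 3 hours and for 22 hours, with medium-only, vehicle and full-lysis controls at both times. Work out percentage LDH release as 100 × (treated − vehicle) / (lysis − vehicle).

Third, combine each dilution, and the vehicle, with a fixed amount of TC7 lysate. It is unsettled whether the low reading at the top reflects spared cells or a suppressed assay. If the extract reduces the lysate's LDH signal, change to dye exclusion. Otherwise, use your LDH curves.

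Fourth, measure cell-free mixtures at 370 nm, spin them for 4 minutes at low speed, and measure the supernatants. The percentage lost is 100 × (before − after) / before. This extract precipitates at high doses, leaving less dissolved than you added, but do not expect removing the precipitate to change the LDH result.

Fifth, set a 10% release limit and move upward from the weakest dose until one fails. If the weakest already fails, continue the series downward.

For a common dose set across both harvests, take three tested doses that lie below the first failure at both times. Run the quercetin uptake with those, and assay LDH in the medium from the same wells.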